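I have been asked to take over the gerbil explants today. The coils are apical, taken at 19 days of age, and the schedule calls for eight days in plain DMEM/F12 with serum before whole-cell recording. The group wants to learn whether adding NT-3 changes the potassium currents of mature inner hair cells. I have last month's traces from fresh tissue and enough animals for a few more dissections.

The cells should last eight days, but they won't stay mature. Ordinary calcium closes most resting transducer channels, so even without NT-3 I should expect fast BK current to vanish around day 5 and immature I_K1 to reach about 100 pA by day 8. I'll buffer free calcium to about 40 µM with roughly 2.2 mM HEDTA, checking the level, to increase transducer current and retain more BK. Fresh traces alone would mislead me, so I also need eight-day vehicle controls. They will test those timings too, which come from few cells.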